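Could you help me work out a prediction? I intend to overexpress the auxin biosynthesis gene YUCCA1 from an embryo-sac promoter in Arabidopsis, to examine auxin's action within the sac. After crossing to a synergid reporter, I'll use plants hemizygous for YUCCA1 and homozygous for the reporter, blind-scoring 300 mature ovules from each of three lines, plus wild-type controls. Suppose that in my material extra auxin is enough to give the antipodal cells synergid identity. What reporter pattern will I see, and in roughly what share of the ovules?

The usual expectation for a dominant transgene comes from diploid tissues, where every cell of a hemizygous plant carries it. An embryo sac instead descends from one haploid megaspore. With a single insertion locus and a promoter active after meiosis, half the sacs will express YUCCA1 and half will not. All carry the reporter, because the plant is homozygous for it, so there is no further halving.

One concern is that auxin could escape into maternal tissue and change cell identities indirectly. That could complicate a claim about exactly where auxin is perceived, but the premise is that extra auxin suffices, so carrier sacs would convert by either route. To alter the proportion, auxin would have to travel from one tiny sac, through its surrounding tissues and into neighbouring ovules at an effective dose. Dilution, conjugation and breakdown make that unlikely, and the non-carrier ovules in each pistil provide an internal comparison.

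Scoring mature ovules also assumes that the relevant cells are still there. Arabidopsis antipodals become small and inconspicuous at maturity and are often described as degenerating. However, their identity is set around cellularisation, and cells that have become synergids should follow that programme and express its marker. Their normal inconspicuousness is therefore unlikely to conceal the conversion, although the chalazal end needs to be brought into focus.

The prediction is that about half the ovules, roughly 150 of 300 per single-locus line, will show reporter in the two normal micropylar synergids and also in up to three cells at the chalazal, antipodal position. The other half, and essentially all wild-type controls, will show only the micropylar pair. A weakly expressing line could fall below 50%, but about half is the expected share when the auxin supplied is sufficient.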